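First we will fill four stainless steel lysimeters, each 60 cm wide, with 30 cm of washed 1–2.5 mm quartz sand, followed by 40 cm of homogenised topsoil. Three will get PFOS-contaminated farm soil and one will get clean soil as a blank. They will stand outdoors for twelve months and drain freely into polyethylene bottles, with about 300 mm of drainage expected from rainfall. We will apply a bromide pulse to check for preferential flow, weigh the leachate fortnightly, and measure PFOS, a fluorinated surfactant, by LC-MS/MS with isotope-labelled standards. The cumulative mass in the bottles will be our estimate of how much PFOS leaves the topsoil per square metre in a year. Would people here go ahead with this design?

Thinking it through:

Each lysimeter has an area of about 0.28 square metres, so 300 mm of drainage gives roughly 85 litres. PFOS is neither volatile nor degradable under these conditions, and losses to steel and polyethylene should be small against that volume. Background contamination and flow down the walls are covered by the blank and the bromide.

Fine soil over coarse sand forms a capillary barrier, leaving the base of the topsoil wetter than it might be in a field. That qualifies extrapolation, as with most freely draining lysimeters, but does not make the bottles miscount what left the soil.

The leachate must then cross the sand. Washed quartz binds PFOS weakly. Assuming 0.1 litres per kilogram and 480 kilograms of sand per square metre, the delay equals about 50 mm of drainage, which is modest. However, sand this coarse drains to thin films, and PFOS accumulates at air-water interfaces. Grains of about 1.7 mm offer roughly 20 square centimetres of surface per cubic centimetre, much of it bearing water exposed to air. For dilute PFOS, a plausible interfacial partition coefficient is 0.01 to 0.1 cm. Multiplying these by the 30 cm depth gives a further delay equal to 60 to 600 mm of drainage, comparable to the whole year's flow.

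A substantial share of the PFOS leaving the topsoil could therefore still be in the sand at twelve months. Bromide ignores these interfaces and would pass normally, while labelled standards correct only analytical losses. The size of the shortfall is uncertain, but a meaningful underestimate seems likely.

Go ahead only with one addition. At the end, recover the full sand layer in depth sections, excluding intruded soil, and extract it with methanol. Report the blank-corrected PFOS in the sand plus that in the bottles as the annual loss from the topsoil.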